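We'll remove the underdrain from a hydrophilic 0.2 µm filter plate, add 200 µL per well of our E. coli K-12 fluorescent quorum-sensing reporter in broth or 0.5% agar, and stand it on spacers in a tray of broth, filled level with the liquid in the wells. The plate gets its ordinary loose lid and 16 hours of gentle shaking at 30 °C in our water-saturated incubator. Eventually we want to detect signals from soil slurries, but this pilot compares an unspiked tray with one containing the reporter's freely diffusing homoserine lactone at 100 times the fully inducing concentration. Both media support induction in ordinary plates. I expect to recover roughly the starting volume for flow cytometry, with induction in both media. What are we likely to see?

With the underdrain removed, liquid can cross the wetted membrane either way, so the first question is whether anything drives it. Your levels are matched, leaving essentially no hydrostatic head, and the loose lid lets air pressure equalise. Evaporation from the tray could lower its level and draw liquid from the wells, but the water-saturated incubator largely removes that route. Broth solutes pass freely through 0.2 µm pores, so they cannot sustain an osmotic difference. Meniscus effects may shift the level a little, but a millimetre is only about 30 µL in a standard 96-well plate.

Signal delivery should be slowest in the agar, where shaking cannot mix the contents. Your 200 µL will stand roughly 6–7 mm deep. Taking a diffusion coefficient of about 5 × 10⁻⁶ cm²/s, the characteristic distance over 16 hours is 7–8 mm. You need only 1% of the tray concentration, which should reach the top within a few hours, leaving time for expression. That excess also gives ample room for membrane resistance and moderate adsorption or lactone hydrolysis.

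The membrane should retain the E. coli, and K-12 makes no homoserine lactone signal of its own to induce the unspiked wells. Oxygen is needed for most fluorescent proteins to mature, but the wells keep their air surface, and both media already support induction in ordinary plates.

That leaves recovery. The broth can be sampled directly, whereas 0.5% agar is a soft gel whose fragments could block the cytometer, so disperse those samples in buffer and strain them before running them.

I expect roughly the starting volume, clear induction in both media over the spiked broth, and baseline fluorescence in the unspiked tray. Go ahead with the pilot as planned.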